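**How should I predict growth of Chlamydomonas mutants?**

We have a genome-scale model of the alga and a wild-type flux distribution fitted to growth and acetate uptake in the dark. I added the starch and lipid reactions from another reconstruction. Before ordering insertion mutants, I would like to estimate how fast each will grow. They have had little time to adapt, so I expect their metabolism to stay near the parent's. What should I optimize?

**Best answer**

The usual choice is MOMA, which minimizes summed absolute or squared flux changes, but its answer depends on how the reactions happen to be written. Divide a reaction's coefficients by ten and the same chemistry needs ten times the flux. Changing it now costs ten times as much, or a hundred times if squared, so the solver reroutes elsewhere. Equivalent models can even disagree about whether a mutant lives.

Use Minimization of Metabolites Balance (MiMBl). It compares metabolite turnovers, in which coefficient and flux are multiplied and the arbitrary factor cancels.

1. Split each reversible reaction into two nonnegative fluxes, both in the stoichiometric matrix S and in your wild-type vector w.
2. For every intracellular metabolite, cofactors included, define turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.
3. Set the mutant's disabled reactions to zero. Minimize Σₘ(pₘ + nₘ) subject to tₘ(v) − pₘ + nₘ = tₘ(w), pₘ ≥ 0, nₘ ≥ 0, Sv = 0 and your bounds.
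4. Hold that minimum and break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero wᵢ. This sum ignores new routes, so keep it secondary.
5. Read growth from the biomass flux.

To test your code, multiply a few starch reactions by 100 and divide their bounds and reference fluxes by 100. Neither growth nor the optimal distance should move. Look for reactions running both ways at once, which fakes turnover, and block that with binary direction variables if needed. Also minimize and maximize growth at the optimal distance to see whether it is unique.

Acetate uptake will rarely fix internal fluxes, so repeat with other references that fit equally well, using carbon-13 data if you have any. Scale independence is proven, but evidence of accuracy is thin and comes from yeast. Grow a few mutants before trusting the whole ranking.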